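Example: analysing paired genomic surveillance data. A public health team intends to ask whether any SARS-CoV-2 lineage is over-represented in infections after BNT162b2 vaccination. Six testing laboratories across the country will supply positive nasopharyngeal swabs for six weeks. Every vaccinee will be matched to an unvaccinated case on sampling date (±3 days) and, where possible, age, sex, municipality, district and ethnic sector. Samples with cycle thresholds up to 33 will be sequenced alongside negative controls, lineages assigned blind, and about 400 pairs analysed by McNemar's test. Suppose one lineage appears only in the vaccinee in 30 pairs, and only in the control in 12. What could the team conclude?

I start with the 42 discordant pairs, which should split evenly if lineage is unrelated to vaccination. A split of 30 to 12 gives a matched odds ratio of 2.5, with a rough 95% interval of 1.2–5.4 and an exact two-sided p of about 0.008. That would survive correction for a handful of lineages.

What else differs within a pair? I wonder whether vaccinees and controls could come from separate transmission chains, so that exposure fails to cancel. An outbreak in a vaccinated care home, for example, might contribute several pairs. About six such pairs could matter for significance, but explaining the whole imbalance takes about eighteen, all favouring the same lineage in the same direction. With six laboratories sampling nationally for six weeks, and matching on date, locality and sector, I expect mostly small clusters falling on both sides. Clustering may widen the interval somewhat, but is unlikely to create the effect. Since some matching is only done where possible, I would confirm that the 30 pairs are dispersed and well matched.

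I also wonder whether the cycle threshold limit acts equally. Vaccination may lower viral load, preferentially removing a low-load lineage from the vaccinee group. But it would have to cut that lineage's relative recovery by about 60%, beyond any loss in controls. A limit of 33 admits most positive swabs, so I doubt the bias approaches that size.

I think the team could conclude that this lineage is over-represented among vaccinated cases, with about 2.5 times the odds, most plausibly because the vaccine protects less well against it than against the other circulating lineages. As everyone sampled was infected, the result gives no absolute effectiveness, and protection against that lineage could still be high.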